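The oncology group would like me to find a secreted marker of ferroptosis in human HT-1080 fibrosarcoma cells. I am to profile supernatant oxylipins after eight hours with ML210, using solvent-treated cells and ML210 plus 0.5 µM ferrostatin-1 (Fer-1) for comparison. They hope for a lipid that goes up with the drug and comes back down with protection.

Both halves of that pattern could mislead me. A lipid might go up because dying cells stop consuming it, as medium supplies oxylipins and live cells deplete many. It might come down because Fer-1 cuts ordinary output. That happens to prostaglandins in healthy Pfa1 fibroblasts after 72 hours at 1 µM, though I can't assume it carries over to a shorter, weaker exposure in tumor cells.

I'll therefore add two eight-hour conditions: medium with no cells, and healthy cells with 0.5 µM Fer-1. I'll measure every candidate in both, and count healthy cells with and without inhibitor to check whether any drop just tracks their number.

Will these additions definitely settle it? No. If a basal level is too low to quantify a decrease, the inhibitor control is uninformative, and I'll mark that lipid's rescue as unresolved.

I'll nominate only lipids that rise above both medium and live-cell supernatant, assessing protection against Fer-1 alone where it lowers the baseline and against solvent where it clearly doesn't.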